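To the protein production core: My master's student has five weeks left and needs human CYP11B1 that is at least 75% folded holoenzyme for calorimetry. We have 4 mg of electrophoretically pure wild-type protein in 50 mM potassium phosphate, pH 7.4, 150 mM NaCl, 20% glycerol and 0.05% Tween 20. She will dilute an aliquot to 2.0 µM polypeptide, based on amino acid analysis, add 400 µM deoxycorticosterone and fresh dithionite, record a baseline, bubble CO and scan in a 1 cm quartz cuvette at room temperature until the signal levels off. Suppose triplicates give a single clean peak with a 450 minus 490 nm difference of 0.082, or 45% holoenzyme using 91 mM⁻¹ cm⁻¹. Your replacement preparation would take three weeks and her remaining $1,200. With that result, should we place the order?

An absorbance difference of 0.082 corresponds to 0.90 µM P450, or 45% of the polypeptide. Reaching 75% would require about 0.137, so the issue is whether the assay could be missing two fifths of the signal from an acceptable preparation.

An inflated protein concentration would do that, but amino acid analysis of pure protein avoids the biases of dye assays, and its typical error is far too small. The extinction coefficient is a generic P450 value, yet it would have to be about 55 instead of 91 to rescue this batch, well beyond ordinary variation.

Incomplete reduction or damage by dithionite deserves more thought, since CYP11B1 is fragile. What would each look like? Damage to P420 should add a feature near 420 nm, which is absent. But a fully folded batch with only 45% of its heme reduced would give the same difference spectrum as a batch in which only 45% has heme, since ferric enzyme does not bind CO. If reduction is the problem, a replacement could read just as low, after costing three weeks and all her money.

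Logic shows that ambiguity but cannot supply the conditions that remove it. Those come from a small amount of experimental data on this enzyme, whose reduction stays partial with substrate, whereas the detergent Cymal-5 allows full conversion of the wild type.

Do not order on this result. Have her prepare a fresh 2.0 µM aliquot with 5 mM Cymal-5 in place of steroid, then add dithionite and CO, recording absolute spectra at each step. A peak near 448 nm with no residual peak near 392 nm or bump at 420 nm will verify conversion. A 450 minus 490 nm difference of about 0.137 or more in the difference spectrum then meets her requirement. The batch may still fail, but order only if it falls clearly short with reduction complete. Keep Cymal-5 out of the calorimetry sample, since it may bind like a substrate.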